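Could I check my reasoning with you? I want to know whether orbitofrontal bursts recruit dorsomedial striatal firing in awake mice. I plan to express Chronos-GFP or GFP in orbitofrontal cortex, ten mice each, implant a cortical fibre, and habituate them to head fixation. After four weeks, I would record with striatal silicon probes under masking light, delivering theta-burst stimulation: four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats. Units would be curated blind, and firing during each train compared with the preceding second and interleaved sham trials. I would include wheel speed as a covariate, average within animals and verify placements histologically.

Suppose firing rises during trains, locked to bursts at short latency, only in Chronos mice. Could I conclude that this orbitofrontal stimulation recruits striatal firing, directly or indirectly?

The main alternatives to consider are ways that light delivery could change recorded firing without driving orbitofrontal neurons. Light can warm tissue, reach the retina and produce electrical transients on silicon probes. However, none of those effects requires Chronos, so they should also appear in the GFP mice. The masking light and the separation between cortical fibre and striatal probe reduce these risks further.

An opsin-dependent field potential could contaminate spike detection, and the GFP group would not reproduce that. Most of this signal is slow, however, and filtering and waveform curation should separate it from isolated units. Overlapping spikes during synchronous firing tend to be missed, which would usually understate an increase. Stimulation might also provoke movement or arousal. Wheel speed captures only part of that, but short-latency locking argues against a purely behavioural explanation, and your wording allows indirect routes.

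The pulse timing deserves a quick check. Four pulses at 50 Hz fall at 0, 20, 40 and 60 milliseconds, and the next burst starts at 100. The bursts do not overlap, although the pattern amounts to a one-second 50 Hz train with every fifth pulse omitted. Chronos is fast enough for this. The close spacing would complicate claims about monosynaptic latency or a special effect of theta patterning, but you are making neither. Repeated trains could also induce plasticity or shift the baseline, yet the preceding second and interleaved shams account for slow drift, and a response that changes in size is still an evoked response.

I would go ahead as planned. Given that result and confirmed placements, you could conclude that this orbitofrontal stimulation recruits dorsomedial striatal firing, directly or indirectly, in awake, head-fixed mice. I am quite confident in that reading, because the risk of an artefact producing well-isolated, short-latency spikes only in Chronos animals is small.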